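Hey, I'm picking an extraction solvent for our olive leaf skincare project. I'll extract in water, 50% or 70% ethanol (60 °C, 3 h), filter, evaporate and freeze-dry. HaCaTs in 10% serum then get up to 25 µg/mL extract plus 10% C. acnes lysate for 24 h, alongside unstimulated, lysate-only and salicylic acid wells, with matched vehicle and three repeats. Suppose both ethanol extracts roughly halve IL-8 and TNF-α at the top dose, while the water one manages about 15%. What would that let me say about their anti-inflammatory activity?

Picture what a HaCaT cell experiences. Bacterial lysate triggers its innate receptors within minutes, cytokine transcription rises over the next few hours, and protein accumulates in the medium until we collect it. The extract is present throughout, while the extraction ethanol has already been evaporated and the vehicle is matched.

Could the cell be making less cytokine because it is dying? To explain a halving that way, we would need to lose roughly half the cells or their secretory capacity. If oleuropein is roughly a fifth of the extract, our top dose supplies about 10 µM, well below the levels that usually harm keratinocytes. Ethanol also extracts triterpenes, but at this dose they should be in the low micromolar range and largely bound by serum proteins. Phenolics can generate peroxide in medium, but little at these amounts, and the cells clear it readily. We should therefore be measuring healthy, responding cells. A parallel viability reading would document that, though toxicity is an unlikely explanation.

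So, provided lysate clearly raises both cytokines above unstimulated wells, we can say that both ethanol extracts have anti-inflammatory activity in this keratinocyte model, and more per microgram than the water extract. That fits ethanol's better recovery of olive leaf phenolics and triterpenes. The water extract's 15% is weak and may be within assay noise. We cannot separate 50% from 70% ethanol on these results, or claim efficacy on skin yet, so we take an ethanol extract forward and choose between them on yield, cost and formulation.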